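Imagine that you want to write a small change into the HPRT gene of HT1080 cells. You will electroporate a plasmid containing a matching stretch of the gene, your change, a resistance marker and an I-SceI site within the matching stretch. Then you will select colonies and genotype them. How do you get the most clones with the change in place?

That I-SceI site is what catches a specialist's eye, because it lets you open the donor after delivery. Open it on the bench, as instinct suggests, and you get only about a third as many resistant colonies, with few or none targeted. Mind its position too. Nearby edits often get lost, so leave 0.5 to 1.2 kb between site and change. Then electroporate 10 micrograms of circular donor with 12.6 to 13.3 micrograms of nuclear-localized I-SceI plasmid in 0.8 mL. Expect roughly one targeted colony per thousand, screen thousands, and sequence the hits.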